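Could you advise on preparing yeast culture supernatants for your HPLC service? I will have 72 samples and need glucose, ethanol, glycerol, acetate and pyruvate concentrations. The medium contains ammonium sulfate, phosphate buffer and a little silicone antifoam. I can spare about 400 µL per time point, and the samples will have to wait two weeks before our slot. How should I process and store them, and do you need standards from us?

Your 400 µL should be enough, and filtered supernatants will keep frozen for two weeks.

1. Chill each sample immediately and spin at about 13,000 g for 3 to 5 minutes at 4 °C, because remaining cells keep consuming glucose.
2. Pass the supernatant through a 0.2 µm centrifugal filter, avoiding any surface film of antifoam. Standard syringe filters retain too much liquid.
3. Split it into about 200 µL for analysis and the remainder as a backup, using small screw-cap tubes with O-rings. Cap promptly to limit ethanol loss, and do not heat or dry the samples.
4. Freeze at −80 °C if possible, since pyruvate is the least stable analyte. The others are fine at −20 °C.
5. Deliver on dry ice with a sample list, expected concentration ranges and the medium recipe, including the antifoam.

Please include about 1 mL of uninoculated medium, as phosphate can elute near glucose and pyruvate on the usual ion-exclusion columns. Medium spiked with known amounts of all five compounds and frozen alongside the samples is also a useful check on recovery and separation.

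These are routine analytes, so you are unlikely to need to supply calibration standards, but please confirm that and the minimum vial volume with us before your slot.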